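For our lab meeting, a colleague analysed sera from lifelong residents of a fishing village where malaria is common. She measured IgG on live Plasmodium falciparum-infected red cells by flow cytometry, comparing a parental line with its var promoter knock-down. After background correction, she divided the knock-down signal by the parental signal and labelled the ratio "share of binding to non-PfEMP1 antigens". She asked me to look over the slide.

Her ratio could be about twice the true share, because knock-down cells apparently still carry some PfEMP1. She should repeat the staining with a matched SBP1 knockout, or with knock-down cells given 10 µg/mL trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. Dividing that corrected signal by the mock-treated parental signal gives a better estimate. The dose must stay low, since RIFINs reportedly survive it but are cut at 1 mg/mL. Validation is limited, so she should check that binding plateaus and that her PfEMP1 variant is trypsin-sensitive.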